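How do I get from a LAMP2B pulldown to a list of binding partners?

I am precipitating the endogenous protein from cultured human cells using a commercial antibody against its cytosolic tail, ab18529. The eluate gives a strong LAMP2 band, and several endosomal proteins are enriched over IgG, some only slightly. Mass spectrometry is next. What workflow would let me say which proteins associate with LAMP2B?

First find out whether your eluate contains LAMP2A. The antibody you are using can bring down a substantial amount of it, and LAMP2A associates with CD63 and Alix, so your weaker hits could belong to that isoform. IgG controls miss this problem. Neither a pan-LAMP2 blot nor peptides from the shared luminal domain can tell you which isoform you caught.

1. Divide a lysate equally among anti-LAMP2B, anti-LAMP2A (ab18528), pan-LAMP2 and matched IgG pulldowns. Use 0.5% NP-40 for lysis and 0.15% for washing.
2. Probe all four eluates with both isoform antibodies, and for CD63, Alix and your candidates. LAMP2A in the anti-LAMP2B lane means that the capture is mixed.
3. For each isoform pulldown, divide candidate signal by LAMP2A signal, using unsaturated bands on the same blots. Similar ratios suggest that LAMP2A alone accounts for the candidate. This is only a hint, as tail antibodies can displace partners.
4. If capture is mixed, do the decisive experiment: knock out LAMP2A alone by targeting exon 9A, then repeat. Verify that the input retains LAMP2B and the candidate. Another option is tagged LAMP2B, expressed near endogenous levels with its tail free.
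5. Accept a partner if it survives removal of LAMP2A and vanishes on removal of LAMP2B. If it goes with LAMP2A, its recovery depended on LAMP2A.

If you are limited to wild-type cells, send an anti-LAMP2A pulldown for mass spectrometry too. Hits favoring anti-LAMP2B are candidates, while shared hits stay unassigned. Describe them as co-precipitating with an anti-LAMP2B antibody that also recovers LAMP2A.

The evidence for cross-reaction is qualitative and limited to one human line, and steps 3 to 5 have not been validated as a protocol. The isoforms might also associate with each other. Recovering LAMP2A from LAMP2B-null cells with your lot would confirm true cross-reactivity.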